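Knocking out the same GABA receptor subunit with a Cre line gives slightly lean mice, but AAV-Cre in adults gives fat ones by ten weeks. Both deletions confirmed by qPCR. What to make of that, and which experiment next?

The Cre line probably compensates during development, while adult deletion may be killing neurons through sustained disinhibition. That's a particular risk with γ2 in the paraventricular hypothalamus, where lesions cause obesity, and qPCR can't distinguish deletion from cell loss. The two methods may also hit different cells.

I'd next inject floxed and wild-type littermates with the same AAV-Cre dose, plus floxed mice with AAV-GFP. Follow weight and intake, then map spread, stain for cleaved caspase-3 and count neurons independently of the reporter at four, eight and twelve weeks.

- If wild types also fatten, suspect Cre toxicity and lower the titre.
- If only deleted mice fatten and lose neurons, the deletion is probably killing cells. Only weight gained before degeneration clearly reflects altered signalling.
- If they fatten with neurons intact, separate timing from cell type using adult CreER induction in your original population.

Weigh Cre-only mice too, since some drivers, notably Nestin-Cre, are small on their own.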